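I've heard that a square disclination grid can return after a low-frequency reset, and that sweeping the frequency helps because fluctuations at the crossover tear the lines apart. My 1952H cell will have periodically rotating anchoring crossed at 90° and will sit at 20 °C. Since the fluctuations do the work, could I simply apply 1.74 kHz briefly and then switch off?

The final texture follows from the entire drive history. A sweep supplies drive above crossover, gradual passage through it and possibly more time under field. Fluctuations probably help, but the improvement belongs to that whole path, so it doesn't follow that 1.74 kHz alone suffices. Your shortcut also omits the final hold that stands the director upright. Therefore sweep from 5 kHz to 1 kHz at 8 Vrms, hold there and switch off, allowing tens of seconds. Check for remaining lines after relaxation, including without polarizers, before varying anything.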